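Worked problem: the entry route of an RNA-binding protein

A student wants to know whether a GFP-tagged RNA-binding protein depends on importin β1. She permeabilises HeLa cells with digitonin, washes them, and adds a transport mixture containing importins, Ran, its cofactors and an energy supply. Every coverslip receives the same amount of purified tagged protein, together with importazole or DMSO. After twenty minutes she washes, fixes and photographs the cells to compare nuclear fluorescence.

First ask whether the drug could change how much tagged protein is available. In living cells expressing a transfected plasmid, importazole can lower overall abundance within three hours, so that nucleus and cytosol both lose signal. Such experiments need a non-nuclear control with the same tag, and only nuclear loss beyond the general decline counts. Evidence for that decline is limited and mixed, so it is checked in whole lysates for both proteins.

Here, the student supplies purified protein in equal amounts to washed, permeabilised cells. Nothing is making the cargo during the assay, so there is no expression for the drug to reduce. She can compare nuclear fluorescence directly, as follows.

1. Confirm that the nuclear envelopes are intact by checking that they exclude a large fluorescent dextran.
2. Keep the DMSO concentration, temperature and incubation time identical across coverslips.
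3. Include a reaction without transport factors or energy to measure passive entry and sticking. Run a known importin β1 cargo with and without drug to show that both the mixture and the inhibitor work.
4. Photograph all samples with the same settings, avoiding saturated pixels.
5. Outline nuclei using a DNA stain, measure their mean GFP intensity, and subtract the value from the reaction lacking transport factors.
6. Divide the corrected intensity with importazole by the corrected intensity with DMSO. This gives the fraction of import remaining.
7. Repeat with at least three independent cell preparations, treating each preparation as one replicate.

A ratio reproducibly below one indicates that importazole impairs entry and supports a role for importin β1. A ratio near one, when the known cargo is inhibited, gives no evidence of dependence under these conditions. No correction for falling expression is needed. For independent support, she can omit importin β1 from the mixture and test whether adding it back restores nuclear accumulation.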